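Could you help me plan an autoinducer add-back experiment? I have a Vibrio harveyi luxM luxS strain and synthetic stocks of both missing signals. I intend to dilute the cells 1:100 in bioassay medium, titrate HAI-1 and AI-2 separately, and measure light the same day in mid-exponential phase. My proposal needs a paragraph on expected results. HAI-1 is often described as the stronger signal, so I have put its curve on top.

Your same-day reading comes before much CAI-1 accumulates. Strong overnight responses to HAI-1 may depend on that endogenous partner, so the ranking may not transfer.

Base your prediction on a luxS cqsA mutant, which makes only HAI-1 and is dark. Place that curve about three logs below AI-2. Next, cross your titrations, including zero and 0.1–25 µM, and expect HAI-1 to raise light about twofold at 0.1–0.25 µM AI-2. Because other groups' findings vary, also read late, and test the explanation using a triple synthase mutant with and without CAI-1.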